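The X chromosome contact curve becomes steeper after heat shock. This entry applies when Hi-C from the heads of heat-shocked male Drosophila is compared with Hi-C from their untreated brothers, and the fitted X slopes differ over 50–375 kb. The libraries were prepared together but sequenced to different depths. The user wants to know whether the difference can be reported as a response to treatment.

Check first which chromosomes are being compared. In flies, extra care is needed when one has a paired homolog and the other does not, as when a male X is set against a female X. Modelling suggests that the lone fibre refolds and shows slower decay without any change in chromatin state. Here both groups are male. The X has no homolog alongside it in either, so lost pairing cannot explain the difference, and the ordinary comparison is appropriate.

1. Thin the raw X cis counts to the same total in every library.
2. Balance each X map on its own, leaving out the first two diagonals.
3. Calculate the median signal at each distance and regress its logarithm on log distance, confirming that 50–375 kb looks straight.
4. Compare the treatment difference with the scatter among biological replicates, and repeat with another normalization.

If the steepening persists, report it as a response of the X to heat shock. No pairing simulation is required. If it vanishes after thinning, unequal depth was the likely cause.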